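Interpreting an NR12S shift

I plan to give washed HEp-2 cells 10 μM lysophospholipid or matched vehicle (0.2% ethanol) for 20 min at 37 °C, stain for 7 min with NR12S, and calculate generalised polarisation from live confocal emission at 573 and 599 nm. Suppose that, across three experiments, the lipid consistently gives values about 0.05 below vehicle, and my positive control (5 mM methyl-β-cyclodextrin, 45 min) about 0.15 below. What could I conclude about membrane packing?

NR12S reports polarity and hydration in the outer plasma membrane leaflet, with lower generalised polarisation indicating looser packing. Ethanol can loosen membranes, but 0.2% is only about 34 mM, whereas substantial fluidisation generally takes hundreds of millimolar. It is also present in both groups, so its small contribution cancels.

The lipid supply is adequate. A 10 μM solution provides 10 nmol per millilitre, against very roughly 1 nmol of outer-leaflet lipid in a few hundred thousand cells, so modest uptake could give several mole percent. Insertion takes seconds to minutes, comfortably within the treatment. Metabolism or loss during staining would tend to shrink the shift, and this dose is generally below that needed for outright lysis.

Dye reaching the less ordered internal membranes could also lower the value, but NR12S flips slowly, and seven minutes allows little endocytosis. Confocal images would make substantial internal staining apparent.

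The result supports a modest loosening of outer-leaflet packing by the lysophospholipid relative to vehicle. The shift is in the same direction as that from cholesterol depletion and about a third as large on this scale, although that does not imply that the lipid removes cholesterol.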